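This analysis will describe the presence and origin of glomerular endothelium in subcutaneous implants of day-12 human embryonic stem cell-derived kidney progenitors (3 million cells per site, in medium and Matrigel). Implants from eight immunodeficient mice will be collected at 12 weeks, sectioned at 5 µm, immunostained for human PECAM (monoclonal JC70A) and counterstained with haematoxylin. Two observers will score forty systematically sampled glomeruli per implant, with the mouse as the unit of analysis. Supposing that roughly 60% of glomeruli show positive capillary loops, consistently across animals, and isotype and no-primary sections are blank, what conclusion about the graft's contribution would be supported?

An endothelial cell in one of these glomeruli has two possible histories. It may descend from a human precursor in the injected population, which survived the first days by diffusion and later followed podocyte VEGF into a developing tuft. Alternatively, it may have sprouted from a mouse vessel and followed the same signal. Either cell would display PECAM at twelve weeks, and fixation would preserve that protein in place, with its species identity unchanged.

The first concern is therefore whether the antibody could label the mouse cell. To explain the result, it would have to bind mouse PECAM well enough to outline whole capillary loops, and blank isotype sections would not reveal this. However, JC70A is a well-established antibody to human PECAM, routinely used to distinguish human from mouse vessels in xenografts. Cross-reaction on that scale is very unlikely, and any adjoining host tissue provides a convenient internal negative.

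A second concern is that JC70A is a mouse antibody, so the secondary reagent could detect host immunoglobulin in perfused capillaries. Many immunodeficient strains have little immunoglobulin, and the blank no-primary and isotype sections directly exclude appreciable background of this kind.

The result would support the conclusion that the graft reproducibly supplies glomerular endothelium, with human endothelial cells present in roughly 60% of sampled glomerular profiles at twelve weeks. That figure describes profiles containing human endothelium, rather than the human share of all endothelial cells. Mouse cells remain unstained, so positive tufts may be of mixed origin, while negative ones may be host-supplied, avascular or contain human cells outside the 5 µm section. Measuring the host contribution or demonstrating blood flow would require other markers, but the graft's contribution stands on the planned staining.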